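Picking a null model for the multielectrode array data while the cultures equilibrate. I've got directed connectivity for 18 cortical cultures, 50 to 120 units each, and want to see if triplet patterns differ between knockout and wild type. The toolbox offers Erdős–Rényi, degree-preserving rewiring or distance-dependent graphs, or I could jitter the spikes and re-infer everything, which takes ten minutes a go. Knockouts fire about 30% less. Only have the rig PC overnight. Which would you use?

I'd use degree-preserving rewiring, and spend the rest of the night on a firing-rate control. Generate 1,000 graphs per culture with at least ten successful swaps per edge, preserving reciprocal pairs if the toolbox allows. That should be quick at your sizes, so run it with four seeds, since successive rewired graphs can be correlated enough to make z-scores unreliable. If the runs disagree, increase the swaps before and between samples. Erdős–Rényi would mistake uneven degrees for motifs.

The main danger is that fewer spikes mean fewer detected connections in the knockouts, which rewiring won't fix. Randomly delete about 30% of wild-type spikes, re-infer, and repeat the analysis. Assuming nine wild types at ten minutes each, three rounds take four and a half hours. If thinned wild types resemble knockouts, detection could explain the difference. If the difference survives, it's much more convincing, though thinning won't equalize bursting.

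Jittering costs three hours per round of 18 cultures, so you'd get only about four surrogates each, too few for a null distribution. Save it for another machine, particularly if network bursts dominate. Distance-dependent graphs are a useful second check if connection probability falls steeply with separation or the genotypes cover the array differently.

Compare normalized triad z-score profiles by permuting genotype labels across cultures, within plating batches where possible, and correct for the 13 triads. Note whether the toolbox scores counts or each triad's share of the total, since the two can give different verdicts. Check that the result holds at matched unit counts and edge density. Before leaving, run one culture end to end, save after each, and disable sleep and automatic restarts.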